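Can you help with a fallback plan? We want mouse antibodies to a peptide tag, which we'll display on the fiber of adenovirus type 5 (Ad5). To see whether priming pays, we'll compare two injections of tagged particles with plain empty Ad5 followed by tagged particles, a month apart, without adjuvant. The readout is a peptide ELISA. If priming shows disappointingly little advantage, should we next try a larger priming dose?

Before changing the dose, consider that your reference animals also receive something they will remember. A pretreatment can raise or lower the response to what comes next, so a narrow gap may mean either that the prime did little or that the control did a lot.

Your reference mice will be immune to Ad5 when they first see the tag. For an antigen that the vector encodes, that usually cuts antibody and CD8 responses, sometimes to nothing, and makes priming look better than it is. Epitopes carried on the fiber can behave differently, with antibodies preserved or even enhanced after vector exposure. Your comparison could thus undervalue a useful first injection, and send you optimizing something that already works. Experience varies from lab to lab, so treat this as a possibility to check.

The next thing to try is a group given buffer first and tagged particles second, run beside the other two with the same dose, route and interval. Better still, include it from the start, since empty Ad5 can't be assumed neutral.

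Measure the prime's total benefit against that group, in mean log titers. Then estimate the difference between empty-first and buffer-first mice, with a confidence interval allowing for either direction. That estimate applies to antibodies only, and T cells or protection would each need their own. If both Ad5-first groups clearly outdo the buffer-first mice, keep the first injection.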